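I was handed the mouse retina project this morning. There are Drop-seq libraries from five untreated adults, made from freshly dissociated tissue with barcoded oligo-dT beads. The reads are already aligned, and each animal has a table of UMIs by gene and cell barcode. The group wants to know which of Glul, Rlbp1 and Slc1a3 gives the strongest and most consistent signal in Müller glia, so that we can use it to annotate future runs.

I am comparing different genes, so I should think about what each total is made of. If these were Flex data, it would usually be the sum of about three probe pairs, which can differ enormously in yield. A marker might then lose simply because only one of its probes worked, and I would look at the per-probe means first.

These beads, however, catch poly(A) tails with oligo-dT. No panel of probes lies beneath the gene counts, so that imbalance cannot occur. The tables I have are the right starting point.

First, I will separate cells from empty droplets using each library's barcode rank plot. I will then remove likely doublets and cells with very few genes or a high mitochondrial fraction.

Second, I will scale each cell to 10,000 total counts so that deeply sequenced cells do not dominate. For clustering, I will use log(1 + scaled count).

Third, I will cluster the cells and identify Müller glia from their wider profile, including Aqp4 and Sox9. Selecting them only by my three candidates would make the answer circular.

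Fourth, I will calculate each candidate's mean scaled count, including zeros, and the fraction of Müller cells in which it is detected. I will do this separately for each mouse, since one large library could otherwise decide the result.

Fifth, I will calculate the same quantities in the other clusters. A strong marker is less useful if astrocytes also express it or if ambient RNA spreads it everywhere.

Finally, I will plot the five animals side by side and recommend the gene that best combines reliable detection with specificity. My recommendation will rest on ordinary gene counts and will describe performance in our Drop-seq preparations, without claiming absolute transcript numbers.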